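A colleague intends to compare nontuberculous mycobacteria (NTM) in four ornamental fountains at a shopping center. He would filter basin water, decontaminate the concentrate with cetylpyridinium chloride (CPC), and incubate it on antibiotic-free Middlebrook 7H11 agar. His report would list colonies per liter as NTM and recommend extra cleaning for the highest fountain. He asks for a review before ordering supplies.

The proposal needs a step that establishes what grew. In one chloraminated city system cultured this way, MALDI-TOF mass spectrometry confirms under a tenth of isolates from unflushed, highest-count cold taps as NTM, while low-count buildings yield mostly NTM. If fountains behave similarly, he could send the cleaners to the wrong basin.

He should acid-fast stain about 20 random colonies per fountain beside a known NTM control. This marks mycobacteria and a few relatives. If nearly all stain and a few are then identified as NTM, the count stands.

Otherwise, he should randomly pick at least 10% of each sample's colonies for MALDI-TOF, using bead extraction, a mycobacterial library and a Bruker Biotyper cutoff of 1.6. Unmatched isolates need staining, followed by hsp65 or rpoB sequencing if acid-fast. Each count is then multiplied by that sample's NTM isolates divided by isolates analyzed.

A low product does not clear a fountain, because it covers only NTM that grew and could be named. Approve the work provided he reports both counts and any unidentified or failed picks.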